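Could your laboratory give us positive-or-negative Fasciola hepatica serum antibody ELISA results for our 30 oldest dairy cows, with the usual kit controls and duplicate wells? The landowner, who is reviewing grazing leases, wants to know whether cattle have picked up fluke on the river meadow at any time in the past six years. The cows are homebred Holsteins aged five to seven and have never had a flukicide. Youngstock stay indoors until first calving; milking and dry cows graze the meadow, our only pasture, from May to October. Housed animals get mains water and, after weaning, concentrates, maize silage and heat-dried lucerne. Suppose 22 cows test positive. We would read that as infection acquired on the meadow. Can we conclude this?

Let's start with whether 22 positives could be an assay artefact. Kit controls and duplicates should catch a failed plate or stray well. Even at only 90% specificity, we'd expect about three false positives among 30 uninfected cows, nowhere near 22. Rumen fluke could share that wet ground, but cross-reaction would have to make a Fasciola kit misclassify nearly three quarters of the group to explain everything. That's not a persuasive reading.

Could they have antibodies without having been infected? Colostral antibodies disappear within months, and these cows are at least five. Antibodies can outlast an infection, but that's fine, because the landowner is asking whether fluke was picked up at any time in the period.

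The dates deserve a look, though. A seven-year-old was alive before the six-year window opened, and with no flukicide, an old infection might persist. But she stayed indoors until first calving, at around two, so she first grazed about five years ago. Even a cow approaching eight would have started only about six years ago, and the younger ones are comfortably inside the window.

So where else could they have swallowed cysts? They're homebred, which excludes infection bought in with them, and there's no other pasture, even for dry cows. Housed cattle can get fluke from fresh-cut grass, poorly dried hay or surface water, but these get mains water, concentrates, maize silage and heat-dried lucerne. Those aren't credible sources of viable cysts on this scale. Milk before weaning isn't an established route either, and occasional infection before birth couldn't reasonably account for 22 positive adults.

That leaves a river meadow grazed from May to October, which suits the mud snail host and covers the season when cysts build up on grass. Wildlife or floodwater might have brought the parasite there, but the cows would still have acquired it on the meadow. The results won't identify the year or show who still carries live fluke, and neither is needed here.

Yes, let's test the 30 cows as planned. If 22 are positive, it is sound to conclude that cattle picked up fluke on the meadow within the past six years.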